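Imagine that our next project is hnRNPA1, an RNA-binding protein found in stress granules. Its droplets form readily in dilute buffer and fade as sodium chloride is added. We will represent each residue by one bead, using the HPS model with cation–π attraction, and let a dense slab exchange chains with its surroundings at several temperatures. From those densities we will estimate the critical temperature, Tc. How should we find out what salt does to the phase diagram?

The customary move is to keep the default energies and shrink the Debye length as salt rises. Its weakness is that it acts only on the Coulomb term, and we have not asked whether that term affects Tc.

Consider full-length FUS. At the bench, its condensates dissolve above roughly 125 mM KCl. In HPS with cation–π attraction, however, you can erase the Coulomb term and Tc stays put, within statistical error. Double it and little happens. Perhaps the model gives charges too little weight, or perhaps real salt acts through something absent from it, such as ion binding. That question is unsettled, but the practical step for FUS is clear. You multiply the term by four for the low-salt reference, and Tc climbs by about 4%.

This insensitivity is established for FUS at one cation–π strength and low-salt screening. For hnRNPA1, we let a check choose our starting point.

First, write U = U_HPS + U_cation–π + χU_DH, where χ multiplies the Debye–Hückel Coulomb energy. Keep the cation–π part, since FUS without it is wrongly ranked below its own prion-like domain.

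Second, fix the screening length at its low-salt value, so that χ is the only thing changing.

Third, and most importantly, run independent replicate slabs at χ = 0 and χ = 1, and fit Tc for each. You need the replicates to tell a real shift from scatter.

Fourth, decide how you will describe the results. Any raised weight is an empirical setting, so you won't read salt thresholds from it or assume that it captures RNA binding.

Finally, compare your two values. If removing the term clearly lowers Tc, begin the salt series at the standard weight. If the values coincide, begin with χ = 4 as low salt, measure its Tc, and try χ = 2 just below that temperature as your first imitation of added salt.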